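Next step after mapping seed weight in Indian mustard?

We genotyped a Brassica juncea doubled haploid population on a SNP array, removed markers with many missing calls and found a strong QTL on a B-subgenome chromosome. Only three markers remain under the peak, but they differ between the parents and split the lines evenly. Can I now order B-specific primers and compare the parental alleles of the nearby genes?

Best answer: Only three survivors under the peak makes me wonder about their neighbours. One parent could lack that B segment, with probes apparently reading the A homoeologue as another allele, still segregating 1:1. Your primers would then fail in that parent.

Restore the discarded markers in physical order, and look for a block failing in one parent and the same half of the lines. Then Sanger sequence both parents using shared A/B primers flanking subgenome differences. Double peaks there indicate both copies, while A-only peaks suggest loss. Compare alleles once both parents demonstrably have one.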